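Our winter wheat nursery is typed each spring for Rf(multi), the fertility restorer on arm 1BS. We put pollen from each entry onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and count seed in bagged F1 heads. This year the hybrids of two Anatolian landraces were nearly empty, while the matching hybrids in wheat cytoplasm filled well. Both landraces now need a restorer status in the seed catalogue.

1. Enter "unresolved", because functional restorers can give sterile F1s. The fertile controls implicate the cytoplasm without implicating 1BS.
2. Pollinate each F1 with the 1RS.1BL maintainer, which preserves the cytoplasm.
3. Keep marker-confirmed 1B + 1RS.1BL offspring, since these still carry one landrace 1BS.
4. Score bagged heads beside a known single-dose restorer. Recovery to about 2 seeds per spikelet is likeliest and shows a working allele.
5. If sterility persists, backcross further and try a second tester before entering "nonrestoring", because evidence on this behavior is thin.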